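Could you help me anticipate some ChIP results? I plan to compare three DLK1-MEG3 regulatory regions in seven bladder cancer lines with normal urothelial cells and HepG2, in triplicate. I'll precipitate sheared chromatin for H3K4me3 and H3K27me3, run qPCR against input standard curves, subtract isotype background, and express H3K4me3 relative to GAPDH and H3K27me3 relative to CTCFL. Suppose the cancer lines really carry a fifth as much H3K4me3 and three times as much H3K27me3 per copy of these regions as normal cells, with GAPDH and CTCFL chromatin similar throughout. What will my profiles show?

Let's follow a nucleosome at one of these regions. Assuming the usual prompt formaldehyde fixation, it is tied to its DNA within minutes, and the enzymes that write and erase its marks stop working. It then sits in cold buffer, is sheared and spends hours with antibody. Trimethylated lysines are stable through all this, so it reaches the beads in essentially the state it had in the cell.

Its DNA then enters the qPCR. Cancer lines may have gained or lost copies of this region, but each copy contributes to the input as well as being available for precipitation. Measuring against each sample's own input therefore gives us recovery per copy.

Next we divide the two marks by different reference genes, without measuring total H3. Could that distort the picture? GAPDH and CTCFL put the marks on different scales, but their chromatin is similar throughout, so each scale factor cancels when we compare cancer with normal for the same mark. Nucleosome occupancy could affect how we explain a change, but we have specified the amount of mark per copy, which is what this assay follows. Occupancy alone would also push both marks in the same direction, so it could not create a fivefold fall in one and a threefold rise in the other.

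We should therefore see H3K4me3 at about 0.2 times normal and H3K27me3 at about three times normal across the three regions in the cancer lines, a clear shift towards repressed chromatin. The lowest H3K4me3 values will be the least precise because they lie closest to background. We read each mark across samples, since the relative heights of the two marks are not a molecular ratio. HepG2 will show its own profile, which these assumptions don't determine.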